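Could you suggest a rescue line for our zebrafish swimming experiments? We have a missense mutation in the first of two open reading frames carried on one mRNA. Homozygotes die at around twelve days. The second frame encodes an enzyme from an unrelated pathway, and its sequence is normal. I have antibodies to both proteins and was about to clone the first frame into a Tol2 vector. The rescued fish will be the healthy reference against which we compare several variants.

Clone the fragment containing both reading frames, intact and in their natural arrangement. Your mutation lies in the message that also makes the enzyme, so it could lower both proteins through RNA stability or translation, however unrelated their functions. Fish given only the first frame might survive yet swim poorly, because survival can require less protein than normal movement. Harmful variants would then look acceptable beside your reference.

1. Build the complete construct, preferably with a promoter already shown to rescue. Any untested promoter, including the native one, needs validation. Keep your first-frame clone for working out which protein causes which phenotype.

2. Collect wild-type siblings, unrescued mutants and both kinds of rescued mutant at about five days, well before deaths begin. Blot several independent clutches for the enzyme.

3. Divide each enzyme signal by its loading control, then by the same ratio in wild type. A shortfall that remains with the first frame alone and disappears with both indicates that the allele affects both products.

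4. Look for defects associated with loss of the enzyme. Count every fish before setting aside malformed ones, since discarding them conceals incomplete rescue. Then compare swimming with wild type of the same background.

5. Check whether extra protein does harm by comparing wild-type fish carrying zero, one and two copies of the transgene, with controls matched for insertion site.

Use the complete line as your reference once its enzyme level and swimming match wild type, and build your variants in that same construct.

The evidence behind this precaution comes from one fly allele, and the mechanism is unsettled, so your mutation may spare the enzyme. If the blots show that it does, the first frame alone is a sound choice.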